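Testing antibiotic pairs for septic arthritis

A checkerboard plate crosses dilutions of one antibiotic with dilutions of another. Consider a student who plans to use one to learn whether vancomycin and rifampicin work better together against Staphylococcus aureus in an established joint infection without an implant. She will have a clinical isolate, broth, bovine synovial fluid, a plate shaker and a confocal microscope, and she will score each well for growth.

Most people would fill the grid with broth and add the bacteria straight away. However, infected joints can contain microscopic aggregates and visible clumps, and that grid starts with neither. In shaken bovine synovial fluid, S. aureus produces first one and then the other within hours. A single drug's minimum inhibitory concentration (MIC) there can be some 4–30 times its broth value, and typically rises further with delayed dosing. Whether this pair's interaction also shifts has to be measured, particularly as laboratories disagree even over single drugs.

1. Pilot the isolate in your own fluid lot. Shake about 10^5 colony-forming units/ml in 50 µl per well at 37°C and 200 rpm.
2. Inspect hourly. At 2, 6 and 9 hours and overnight, stain with SYTO 9 and size the aggregates by confocal microscopy. If there are none, just compare grids in fluid and broth.
3. Otherwise, grow one plate to aggregates of 5–30 µm and another to visible clumps, using the pilot's timings and aiming for equal bacterial loads.
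4. Count spare wells at dosing. Sonicate them for 5 minutes at 45 kHz, treat with proteinase K at 100 µg/ml for 30 minutes at 37°C, and verify by Gram stain that the clumps are gone before plating.
5. Give each intact culture 50 µl of the same fluid containing the drugs at twice their final concentrations. Include each drug alone, and run load-matched broth and fluid grids dosed at inoculation.
6. After 24 hours, centrifuge the plates and read inhibition. Disperse and plate the contents to find which mixtures kill 99.9% of the load present at dosing.
7. Within each grid, divide each drug's MIC in combination by its MIC alone, and add the two fractions. A sum of 0.5 or less conventionally indicates synergy.

If inhibition and killing agree at both sizes, continue with one size for this isolate and pair. If they disagree, report each separately.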